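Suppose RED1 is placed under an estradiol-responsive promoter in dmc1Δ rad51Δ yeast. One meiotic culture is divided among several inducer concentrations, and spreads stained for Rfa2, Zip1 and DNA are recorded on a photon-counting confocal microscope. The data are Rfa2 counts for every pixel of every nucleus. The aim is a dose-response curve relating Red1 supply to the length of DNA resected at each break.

Begin with the sources of the photons. For a spread covering A pixels, the total is

T = S + C + bA,

where S comes from chromosomal foci and tracks, C comes from large RPA clumps in DAPI-poor regions, and b is background per pixel.

Subtracting background leaves S + C. Clumps occur in rad50S cells, which cannot resect their breaks, so C does not measure resection. They also become more frequent as Red1 falls, so C cannot be assumed to cancel between doses. The procedure follows from this.

1. Recognizing C requires breaks without resection. Run a rad50S version at every dose, since break-free cells might lack the clumps.
2. Doses must be compared at the same stage. Take Zip1-positive nuclei before spindle separation, because scarce Red1 weakens arrest.
3. Both S and C can be bright, so separate them by size and position. Draw a whole-spread outline and an unfilled chromatin mask. Derive large-area and low-DAPI cutoffs from rad50S, and apply them blind.
4. Over the R chromatin pixels outside clumps, calculate S = summed counts − bR.
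5. Calculate C likewise over clump pixels. Contamination is C/(T − bA), which has no established value.
6. Removing clump-bearing nuclei would make selection depend on dose. Retain them and report their frequency among at least 100 nuclei per condition.

This reasoning has not been validated as an assay. It predicts that S approaches baseline in rad50S and that dose differences persist across reasonable cutoffs. If either prediction fails, the images cannot support a resection claim.

Even a clean S reflects break number as well as tract length. Therefore, measure breaks separately and build the curve from hotspot Southern blots. Long tracts destroy restriction sites and yield bands above the parental fragment, giving the index

E(t) = upper-band signal(t)/lane signal(t) − upper-band signal(0)/lane signal(0).

Since lower Red1 increases both real resection and clumping, seeing T and E rise together does not validate T.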